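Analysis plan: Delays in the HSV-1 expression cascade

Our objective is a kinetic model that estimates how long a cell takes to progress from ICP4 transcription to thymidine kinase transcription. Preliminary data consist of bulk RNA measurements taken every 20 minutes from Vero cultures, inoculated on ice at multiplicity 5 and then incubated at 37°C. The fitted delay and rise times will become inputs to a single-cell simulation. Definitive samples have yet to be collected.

The preliminary curves will supply starting values only. They blend each cell's kinetics with hours of variation in onset, so direct fitting would make simulated cells switch on too gradually. We will not pursue a shorter entry window, since considerable variation persists even when nuclear delivery is synchronized.

Temperature will be our principal control. Following one hour of adsorption at 4°C and a cold wash, cultures will be taken rapidly to 39°C, defining time zero, and kept there. Multiplicity will be about 20. Although the infected fraction, 1 − exp(−MOI), already exceeds 99% at 5, the larger dose should shorten the first-to-median onset interval.

Because support comes chiefly from a heat-responsive promoter, we will validate with a tagged native viral gene, imaging a few hundred nuclei per well every ten minutes at both temperatures. Onset will be where a quadratic fitted to each early trace meets baseline. We will compare interquartile ranges across replicate wells and include the remaining spread in the model.

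Estimates will apply to this dose and temperature. If the simulation must represent 37°C, we will retain that temperature and accept broader onset.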